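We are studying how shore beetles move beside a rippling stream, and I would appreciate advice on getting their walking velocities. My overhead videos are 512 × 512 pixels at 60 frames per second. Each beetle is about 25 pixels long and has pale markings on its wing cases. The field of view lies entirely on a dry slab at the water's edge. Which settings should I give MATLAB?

Keep the standard setup in `vision.PointTracker`: set `BlockSize` to `[31 31]` and `NumPyramidLevels` to 3, with `MaxBidirectionalError` at 0.25. Seed features on the beetles and difference their positions between frames.

If you were following the stream's surface, lookalike ripples could send points jumping, and you would want a 129-pixel window, a single level and an 8-pixel tolerance. Your camera sees only solid, marked animals on dry rock, so that ambiguity is absent. A huge window would mostly contain stationary stone, while the usual one fits a beetle well.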